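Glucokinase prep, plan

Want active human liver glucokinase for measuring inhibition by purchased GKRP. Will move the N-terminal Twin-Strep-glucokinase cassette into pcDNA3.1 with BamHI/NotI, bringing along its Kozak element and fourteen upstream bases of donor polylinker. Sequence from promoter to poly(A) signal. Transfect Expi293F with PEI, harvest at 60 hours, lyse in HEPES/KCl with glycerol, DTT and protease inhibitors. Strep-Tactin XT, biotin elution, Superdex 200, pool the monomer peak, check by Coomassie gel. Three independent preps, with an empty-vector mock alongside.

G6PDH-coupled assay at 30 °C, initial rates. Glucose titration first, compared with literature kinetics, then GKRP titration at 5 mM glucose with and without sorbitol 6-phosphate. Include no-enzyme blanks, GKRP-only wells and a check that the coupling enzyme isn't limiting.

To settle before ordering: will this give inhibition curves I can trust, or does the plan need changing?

The fourteen bases of donor polylinker deserve the first look, because they will sit in the transcript ahead of the intended start codon. An ATG there could divert ribosomes or extend the protein. However, an out-of-frame start would mainly lower the yield, while an in-frame one would add only a few residues ahead of the tag. Sequencing from promoter to poly(A) signal covers this stretch, and neither outcome is likely to produce a convincing but false inhibition curve.

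A less visible problem would be activity from something other than free glucokinase. Host hexokinases would contribute a rate that GKRP cannot inhibit, but hexokinases I and II are untagged and roughly twice the size, so affinity purification and gel filtration should remove them. The mock and the glucose titration would expose any carryover. Host GKRP is also an unlikely passenger, since it is mainly a liver protein and the complex would elute ahead of the monomer.

The tag could conceivably weaken GKRP binding while leaving glucose kinetics normal, which the controls would not directly reveal. However, GKRP binds around the hinge and cleft of the super-open enzyme, and a small, flexible N-terminal extension is unlikely to obstruct that surface. Glucose opposes the interaction, but 5 mM is below the usual half-saturation point of roughly 8 mM, leaving both measurable activity and room for inhibition.

The coupled readout could also distort the curves. Fructose 6-phosphate would strengthen inhibition if it accumulated, but G6PDH continuously removes its precursor, and initial rates limit any buildup. Sorbitol 6-phosphate is not an effective G6PDH substrate, while the blanks, GKRP-only wells and coupling check cover background and rate limitation. Inactive purchased GKRP would show itself as weak inhibition with little response to sorbitol 6-phosphate.

None of these risks is strong enough to justify a change, so go ahead as planned. It is very likely that the curves will be trustworthy, with potencies that apply to the stated glucose concentration and temperature.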